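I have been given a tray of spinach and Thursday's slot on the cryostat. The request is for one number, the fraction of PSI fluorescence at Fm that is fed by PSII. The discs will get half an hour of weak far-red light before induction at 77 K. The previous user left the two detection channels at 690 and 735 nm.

Should I keep 735 nm? It is bright, but PSII also emits there, and I would count its variable fluorescence as spillover. Going far to the red fails too, because PSII's smooth tail persists after the PSI band fades.

I'll let the spinach decide. On fresh replicate discs, I'll collect R = Fv/Fm at 690 nm and at 730–780 nm in 10 nm steps, plus an Fm spectrum. PSII has much the higher Fv/Fm, so the lowest R identifies my cleanest channel, probably around 750 nm.

Some PSII light will remain. Writing its share as γ(λ) = (a + bλ)/Fm(λ), I'll fit R(λ) = γR690 + (1 − γ)RI over the far-red points for a, b and the pure PSI ratio RI. I need the dip reproduced, RI below all my readings, and γ between zero and R/R690.

Thursday's number is then S = (R/R690 − γ)/(1 − γ) at the minimum. Since γ comes from a model, I'll also try a gently curved tail and show S across γ = 0–0.20.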